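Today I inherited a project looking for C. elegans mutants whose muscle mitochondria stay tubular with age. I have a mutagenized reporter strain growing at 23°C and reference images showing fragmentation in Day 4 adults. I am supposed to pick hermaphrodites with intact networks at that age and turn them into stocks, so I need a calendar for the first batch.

My picks will be almost out of self-sperm, so I need Day 1 males ready. I would normally keep breeders away from FUdR, yet a short early exposure can yield more late offspring than males alone. I will therefore give the whole batch 25 µM from hour 48 to hour 72 after egg preparation, wash onto seeded, drug-free plates, then image without azide and mate at hour 144. Support for this is slim, so I will first compare offspring counts and mitochondrial shape in pulsed and untreated reporter animals.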